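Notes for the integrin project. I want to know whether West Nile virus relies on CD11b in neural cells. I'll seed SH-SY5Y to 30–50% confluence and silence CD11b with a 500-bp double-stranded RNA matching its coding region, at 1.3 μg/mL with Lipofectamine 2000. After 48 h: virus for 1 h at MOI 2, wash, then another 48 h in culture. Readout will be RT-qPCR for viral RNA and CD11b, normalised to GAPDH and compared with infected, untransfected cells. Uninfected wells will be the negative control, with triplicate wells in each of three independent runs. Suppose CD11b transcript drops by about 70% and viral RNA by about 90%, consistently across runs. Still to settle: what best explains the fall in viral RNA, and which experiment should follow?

I'll start with what the silenced wells receive that the comparison wells don't: a cationic lipid and a 500-bp duplex. Lipofectamine can stress SH-SY5Y and perturb the endosomes through which the virus enters. But infection comes 48 hours later, and I wouldn't expect lipid alone to cut GAPDH-normalised viral RNA tenfold without obvious toxicity.

The RNA worries me much more, because of its length. A 21-nucleotide siRNA largely escapes the sensors for double-stranded RNA, whereas 500 bp looks like a viral replication intermediate. Long duplexes work for silencing in insects and worms, but in human cells they engage RIG-I/MDA5, TLR3, PKR and OAS/RNase L. SH-SY5Y can mount such responses, and 1.3 μg/mL delivered by lipid is the sort of dose at which poly(I:C) is used to provoke them deliberately. The cells then have two days to establish an antiviral state. West Nile virus is very sensitive to defences raised before it arrives, so this could readily supply the entire 90% drop, in every run.

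Does the 70% fall in CD11b rescue the interpretation? I don't think so. Real silencing can occur alongside the antiviral response, and RNA degradation or altered transcription could also lower the signal. CD11b is mainly a myeloid integrin, too, so I'd want to see surface protein on these cells before trusting a percentage change in what may be a trace transcript.

My best explanation is innate antiviral activation by the long dsRNA, leaving CD11b's role undetermined. Next I'd compare it with an unrelated 500-bp duplex, such as GFP sequence, prepared and dosed identically, alongside lipid-only and untreated wells. I'd measure IFNB1, IFIT1, phospho-PKR and viability before infection, and I expect the unrelated duplex to suppress virus about as well. If CD11b protein is present, I'd then test its role with two or three short siRNAs against a non-targeting control, confirming no interferon response and rescuing any effect with siRNA-resistant CD11b.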